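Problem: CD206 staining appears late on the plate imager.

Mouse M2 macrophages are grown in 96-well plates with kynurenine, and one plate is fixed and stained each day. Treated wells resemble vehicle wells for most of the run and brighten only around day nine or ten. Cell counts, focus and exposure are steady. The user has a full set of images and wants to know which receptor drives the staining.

Most people first add an aryl hydrocarbon receptor antagonist, but that cannot identify which molecule is acting. The delay suggests that the macrophages are turning kynurenine into quinolinate. Image vehicle, kynurenine and equimolar quinolinate wells, each with and without the kynurenine 3-monooxygenase inhibitor UPF648. Confirm by mass spectrometry that quinolinate production falls. If inhibited wells brighten with quinolinate but no longer with kynurenine, pursue quinolinate's proposed NMDA receptor/Foxo1/PPARγ route. That receptor assignment rests mainly on drugs, so check it by knockdown. If kynurenine still works, consider direct signaling or another metabolic branch.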